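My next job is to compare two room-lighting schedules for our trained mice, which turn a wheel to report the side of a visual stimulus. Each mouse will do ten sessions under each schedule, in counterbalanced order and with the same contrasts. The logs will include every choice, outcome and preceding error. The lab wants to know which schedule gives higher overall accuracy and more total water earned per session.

These are the sort of logs in which error history can mislead. A regression across all trials shows mice repeating mistakes, probably because of spells of disengaged, one-sided responding. If I had to interpret error weights, I would separate trials by engagement first.

But the outcomes here are overall accuracy and water earned. Neither depends on what an error weight means. If one schedule makes the mice drift off more often, the missed rewards are part of its effect, and keeping only engaged trials would remove some of the very difference I am supposed to measure.

So every trial counts. For each session I'll divide correct trials by all trials and add up the water delivered. I'll average each measure within mouse and schedule, take each mouse's difference between schedules, and report the mean paired difference with a confidence interval, treating the mouse as the unit of replication.

I am going ahead with the ordinary paired comparison on the complete data, with no state model.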